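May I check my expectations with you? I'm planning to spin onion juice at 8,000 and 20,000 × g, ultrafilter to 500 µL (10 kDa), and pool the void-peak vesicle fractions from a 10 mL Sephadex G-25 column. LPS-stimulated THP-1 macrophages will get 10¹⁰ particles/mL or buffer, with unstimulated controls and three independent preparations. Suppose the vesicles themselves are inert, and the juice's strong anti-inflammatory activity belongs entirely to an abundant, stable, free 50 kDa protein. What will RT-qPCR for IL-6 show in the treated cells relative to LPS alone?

Let's follow the 50 kDa protein, since it carries all the activity. Spins at 8,000 and 20,000 × g remove debris and large organelles, but leave a soluble protein in the supernatant with the small vesicles. The 10 kDa membrane then retains both, so you concentrate them together into 500 µL while sugars and other small molecules pass through.

The column is the only remaining chance to separate them. Sephadex G-25 is a desalting resin with an exclusion limit of about 5 kDa for globular proteins. Your protein is ten times that size, so it is excluded from the beads just as the vesicles are, and both emerge in the void peak, at roughly 3–4 mL. Taking narrower fractions will not resolve them.

Could enough protein be lost or diluted to make this harmless? Some will stick to the filter or resin, and the column will dilute it a few-fold, but an abundant, stable protein should mostly survive. Dosing at 10¹⁰ particles/mL dilutes protein and vesicles together, so the cells receive roughly the juice's original protein-to-particle ratio. The exact dose depends on your particle yield, but it would take a very large dilution to silence activity that strong. The buffer control contains none of this protein, and all three preparations will carry it over.

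You should therefore expect IL-6 mRNA to be clearly and reproducibly lower than with LPS alone, even though the vesicles are inert. To separate the two, use Sepharose CL-2B or a qEV-type column, where a 50 kDa protein elutes well after the vesicles, and assay both the vesicle and later protein fractions. Also test a vesicle-depleted ultracentrifugation supernatant of your current preparation at matched volume. Under your assumption, suppression will stay with the supernatant and late fractions, while clean vesicles will leave IL-6 near the LPS-only level.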